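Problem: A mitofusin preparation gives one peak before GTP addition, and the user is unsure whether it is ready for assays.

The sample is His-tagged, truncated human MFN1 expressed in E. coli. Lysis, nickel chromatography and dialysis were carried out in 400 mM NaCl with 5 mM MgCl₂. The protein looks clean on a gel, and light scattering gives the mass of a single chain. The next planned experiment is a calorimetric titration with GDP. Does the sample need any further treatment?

Go ahead with the titration using the protein you have. Exchange it into your assay buffer, for example 20 mM HEPES at pH 7.5, 150 mM KCl and 5 mM MgCl₂, with no DTT. Dissolve the GDP in the same buffer, check its pH, and measure both concentrations. Run GDP into buffer alone to account for the heat of dilution, then fit the binding curve normally.

Extra treatment is needed when the protein is truncated MFN2. That paralog releases GDP roughly ten times more slowly, and its dimers persist after hydrolysis. In moderate salt with magnesium, it comes out of E. coli mostly dimeric and still carrying host nucleotide, which hides binding sites. It therefore requires magnesium-free buffers until gel filtration, with 1 M NaCl for lysis and the nickel column and 800 mM for dialysis.

Your construct is MFN1, which lets go of its nucleotide during an ordinary purification. The buffers you used suit it, and a single monomer peak is the expected starting state. There is no reason to repeat the preparation.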